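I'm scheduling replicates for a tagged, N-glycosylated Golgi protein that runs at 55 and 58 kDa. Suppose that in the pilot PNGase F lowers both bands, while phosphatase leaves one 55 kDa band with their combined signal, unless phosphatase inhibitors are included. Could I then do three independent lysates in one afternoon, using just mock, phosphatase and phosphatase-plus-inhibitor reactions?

You would be assaying one modification with another still attached, which sometimes conceals an effect, perhaps by limiting access or disguising a shift. With N-glycoproteins, a doublet can outlast phosphatase and PNGase F individually yet merge with both, so an unchanged pair would call for a double digest.

That problem produces false negatives, however, and your supposed pilot is positive. The gap closes with the glycans on, so they cannot be hiding the answer. The retained signal argues against degradation, and the inhibitors tie the change to phosphatase activity. Phosphorylation probably explains the separation.

Go ahead with your afternoon as planned. Give each lysate those three reactions under matched conditions and run them in adjacent lanes, with no deglycosylation step.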